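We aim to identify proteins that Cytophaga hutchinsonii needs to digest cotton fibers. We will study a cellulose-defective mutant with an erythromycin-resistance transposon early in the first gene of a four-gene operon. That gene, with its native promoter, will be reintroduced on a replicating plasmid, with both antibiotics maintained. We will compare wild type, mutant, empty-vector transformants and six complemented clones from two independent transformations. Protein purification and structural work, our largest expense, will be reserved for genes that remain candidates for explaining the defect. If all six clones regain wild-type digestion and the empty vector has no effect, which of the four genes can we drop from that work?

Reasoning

An early insertion could disable the first gene and also silence the three behind it. Ordinarily, rescue by the first gene alone would clear those three as causes of the defect. That logic requires the plasmid to stay separate from the mutated locus, so I need to consider what replicating means in this organism.

The replicating vectors commonly used in Cytophaga hutchinsonii rely on its own chromosomal origin, oriC. Plasmids of that kind can be unstable as free molecules and can recombine into the chromosome under selection. Integration at the origin would leave your interpretation intact, but your insert offers another target. Because the transposon sits early, most of the gene's homology lies downstream of it. A single crossover there would place the plasmid's native promoter and an intact first gene directly ahead of the other three, restoring the whole operon.

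Would your controls reveal that? The transposon and plasmid marker would both remain, so both resistances would persist. The empty vector lacks that homology and could not repair the operon. Six clones from two transformations make a chance suppressor very unlikely and count against a rare crossover, but they don't exclude integration that recurs readily. Prolonged growth on cotton could also enrich repaired cells within every clone.

The first gene remains the likeliest explanation, but I consider integration a real enough risk that I would drop none of the four on rescue alone. Test the cultures that actually digested the cotton by PCR across the predicted integration junctions and the original insertion. If the locus is unchanged, drop the three downstream genes as explanations for this defect, although they could still contribute to digestion. If the operon has been rebuilt, all four remain candidates until you repeat the rescue with a recoded first gene that cannot readily recombine there.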